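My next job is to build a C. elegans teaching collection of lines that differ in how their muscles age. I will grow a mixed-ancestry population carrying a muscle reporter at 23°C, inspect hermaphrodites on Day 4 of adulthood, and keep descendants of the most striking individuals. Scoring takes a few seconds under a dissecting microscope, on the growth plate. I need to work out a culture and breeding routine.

Injury from mounting is the usual fear when breeding from imaged worms, but mine will never leave the agar.

What concerns me more is the order of events. I learn which individuals matter only once they have nearly stopped reproducing. Any collection founded that way is restricted to those that can still leave young, and anything that must be done early to help them has to be done to the entire cohort.

For my worms, the first limit is self-sperm, which will be almost exhausted at scoring. Males can replace it, but old mothers may still give meagre broods. I could lose the most instructive animals and end up with a collection that understates the variation.

My instinct would be to keep a DNA synthesis inhibitor well away from future mothers. Here that instinct could cost me offspring: one day on FUdR as adulthood begins, followed by withdrawal, can make Day 4 matings more productive. There is no established explanation, and support is sparse, so I can't assume the same gain in these mixed backgrounds. I'll compare treated and untreated animals, with and without males, and count both live offspring and successful mothers before deciding how many to pick.

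The working routine will be to bleach, grow on drug-free plates, and start 25 µM FUdR at 48 hours. At 72 hours I'll wash everything onto fresh seeded plates without drug, since longer exposure has no demonstrated benefit. At 144 hours I'll score, and put each keeper straight in with Day 1 males.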